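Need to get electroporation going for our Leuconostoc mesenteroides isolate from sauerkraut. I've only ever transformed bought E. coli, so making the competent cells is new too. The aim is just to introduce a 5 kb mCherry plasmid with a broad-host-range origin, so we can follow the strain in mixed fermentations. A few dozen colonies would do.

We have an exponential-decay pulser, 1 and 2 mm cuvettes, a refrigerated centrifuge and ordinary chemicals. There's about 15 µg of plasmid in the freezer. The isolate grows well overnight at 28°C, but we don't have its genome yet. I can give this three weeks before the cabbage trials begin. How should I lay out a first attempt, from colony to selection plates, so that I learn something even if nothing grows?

First, find the lowest antibiotic concentration that suppresses your isolate on MRS agar. Grow a colony overnight, then dilute 1:25 into 50 mL MRS with and without 1% glycine to weaken the walls. Harvest at OD600 0.4, wash three times in ice-cold 0.5 M sucrose with 10% glycerol, and resuspend in 0.5 mL.

Pulse 50 µL with 500 ng desalted plasmid in 2 mm cuvettes at 25 µF and 400 Ω, comparing 1.6 and 2.0 kV. Immediately add 1 mL MRS, recover for three hours at 28°C, and select for five days. Omit sucrose from plates to avoid dextran slime.

Include a no-DNA control and count survivors before and after pulsing. Survival below 10% calls for gentler pulses. Good survival without transformants suggests poor uptake, restriction or plasmid incompatibility, so try 2.5 kV, unmethylated plasmid, then another replicon.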